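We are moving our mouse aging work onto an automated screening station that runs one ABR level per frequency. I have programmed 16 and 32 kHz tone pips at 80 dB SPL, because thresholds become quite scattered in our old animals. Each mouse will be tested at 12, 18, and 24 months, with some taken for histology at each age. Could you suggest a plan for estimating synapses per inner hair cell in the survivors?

Your only recording slot is set to 80 dB SPL, and I would change it to 60. Although louder tones should limit outer hair cell effects, wave 1 amplitude at 60 predicts widespread age-related synapse loss better, even with scattered thresholds, and roughly equals the best envelope following response.

Confirm that your poorest ears give measurable peaks, increasing averaging before level. Then fit synapses = b0 + b1 × amplitude against frequency-matched histology. Evidence beyond one strain is lacking, so pilot both levels and compare prediction errors on held-out mice.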